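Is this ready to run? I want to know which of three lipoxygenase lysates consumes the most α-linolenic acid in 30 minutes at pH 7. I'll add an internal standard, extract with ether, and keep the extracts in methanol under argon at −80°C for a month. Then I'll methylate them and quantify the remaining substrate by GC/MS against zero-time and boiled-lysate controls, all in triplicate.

Best answer: A month in solvent made me pause, since reactive compounds can go on changing after extraction. Your extracts might contain the 15,16-epoxytriene, which apparently survives this sort of handling even though leukotriene A4 wouldn't. Methanol gradually turns it into a 1:1 pair of methoxy artifacts, and that would mislead someone cataloguing products.

But you're measuring only unused substrate. A molecule that became epoxide has already been consumed, whether it ends up as a diol or a methoxy adduct. Neither route regenerates α-linolenic acid, and GC/MS readily distinguishes those products from it. The conversion may well happen without affecting your ranking, so run the plan as written, methanol included.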